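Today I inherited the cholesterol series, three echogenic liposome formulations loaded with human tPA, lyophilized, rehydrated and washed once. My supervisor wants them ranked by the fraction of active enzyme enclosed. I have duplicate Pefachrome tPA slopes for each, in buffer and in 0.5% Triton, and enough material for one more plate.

Ranking by Triton's boost could mislead me, because tPA inside unbroken vesicles may already be turning over Pefachrome. That last plate needs buffer (A), fourfold excess active PAI-1 (B), Triton (C), and Triton then PAI-1 (D), including a free-tPA set.

PAI-1 cannot reach the interior, so I'll rank by 100 × B/A. Stubborn activity in B, with D near blank, is the enclosed pool rather than a spoiled control.

Published behavior is mixed, so each formulation needs checking. Wherever C, corrected for Triton's effect on free tPA, clearly beats A, I'll switch to 100 × [1 − (A − B)/C].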